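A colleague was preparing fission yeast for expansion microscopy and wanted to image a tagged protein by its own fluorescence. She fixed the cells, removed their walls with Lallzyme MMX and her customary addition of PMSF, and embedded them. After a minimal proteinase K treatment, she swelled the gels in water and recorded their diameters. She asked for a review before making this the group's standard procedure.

Remove the PMSF. Although it seems a sensible protection for the tag, Lallzyme's stray protease appears to help homogenize cells when proteinase K is limited to 3 U/ml measured activity. Blocking it can leave unexpanded or misshapen cells inside a swollen gel. Preserve fluorescence by withholding detergent before wall digestion and including 0.05% fresh glutathione at gelation.

Support for the inhibitor effect comes from only one laboratory, so process a split sample with and without PMSF. Accept the procedure once cell width and nuclear diameter both increase roughly fivefold.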